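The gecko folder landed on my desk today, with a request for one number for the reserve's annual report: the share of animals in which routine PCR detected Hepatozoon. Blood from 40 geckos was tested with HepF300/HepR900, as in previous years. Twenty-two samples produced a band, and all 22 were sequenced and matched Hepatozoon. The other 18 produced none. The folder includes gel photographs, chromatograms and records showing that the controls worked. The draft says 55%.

Is there any reason not to use the simple fraction? The known trouble with this pair arises when an animal also carries Schellackia or Lankesterella. The primers can favor that eimeriorinid so heavily that the sequence comes back clean, with the Hepatozoon invisible. The evidence is modest, and known mixtures would be the way to test it, but I would hold any such animal as undetermined until a hemogregarine-specific PCR, melt-curve qPCR or positive smear resolved it.

That problem leaves an eimeriorinid read in the results, and this folder has none. Every band was sequenced, and every sequence is Hepatozoon. The 18 blank lanes can't be cases of it either, because a competing product that took over the reaction would itself have made a band. No gecko has been counted as negative on the strength of another parasite's sequence.

I can therefore finish this in the ordinary way.

First, I'll match the animal numbers across the field sheet, gels and chromatograms, making sure that each gecko appears once.

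Second, I'll enter the 22 sequence-confirmed animals as positive and the 18 others as negative in this PCR.

Third, I'll divide positives by animals tested. That gives 22/40, or 55%, with no unresolved group to widen it into a range. I see no need to order retests for masking.

Finally, I'll name the tissue and assay beside the number, so that it can be compared with earlier years. Conventional PCR overlooks some light infections, and qPCR might find more, but I was asked what the routine test detected. I won't claim that the geckos are free of eimeriorinids, since these reads can't establish that.

The draft stands. My sentence will read, "Hepatozoon was detected by conventional PCR of blood, confirmed by sequencing, in 22 of 40 geckos (55%)."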